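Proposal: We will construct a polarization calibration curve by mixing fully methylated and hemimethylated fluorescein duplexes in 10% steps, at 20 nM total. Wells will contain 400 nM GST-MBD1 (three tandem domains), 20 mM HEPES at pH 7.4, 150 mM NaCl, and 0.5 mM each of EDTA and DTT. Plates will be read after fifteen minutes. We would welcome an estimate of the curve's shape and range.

Review: The slope depends on a repeated-domain protein binding one component while leaving a very similar one free. Multiplying domains tends to enlarge the signal, but can also strengthen attachment to everything of similar charge. Both of your duplexes may thus be bound to the same extent, so replacing one with the other would change nothing. Be prepared for an elevated, almost flat line, which could easily be blamed on faulty oligonucleotide synthesis.

In a competitor-free buffer like yours, tandem MBD1 can show almost no methylation preference at 150 mM NaCl, probably for this electrostatic reason. Please make 400 mM NaCl and 1.5 µM reader the provisional conditions. Because other groups' results are inconsistent, also add titrations of both pure probes, spanning 150 to at least 400 mM salt and reaching several micromolar protein.

Those will supply your estimate. Choose salt that gives a large ratio of dissociation constants while the fully methylated probe still nearly saturates, and set reader near √(Kweak × Ktight). With simple binding, tenfold selectivity should yield about half the span between free and bound probe. Then run your mixtures to verify a straight line.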